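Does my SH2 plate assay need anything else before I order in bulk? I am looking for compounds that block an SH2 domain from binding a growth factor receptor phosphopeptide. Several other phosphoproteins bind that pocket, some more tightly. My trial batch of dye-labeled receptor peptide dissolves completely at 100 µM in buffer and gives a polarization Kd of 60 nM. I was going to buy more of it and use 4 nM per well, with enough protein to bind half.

Go ahead and reorder it. The time to choose a different tracer is when your own peptide becomes insoluble with a dye attached, or binds so weakly that it stays mostly free at affordable protein concentrations. Then it pays to label a tighter partner from the same pocket and use your peptide unlabeled as the competitor. You have already tested the labeled molecule, and it is both soluble and tight at 60 nM, so those other phosphoproteins give you no reason to change.

Calculate total protein as Kd × f/(1 − f) + f × L, where f is the bound fraction and L is total tracer. Your numbers give 60 + 2 = 62 nM. Repeat the binding curve in your screening plates with the intended DMSO concentration, and adjust if the Kd moves.

Include some unlabeled receptor peptide in the order as a positive control. Titrating it to a micromolar or two should produce a sigmoidal drop toward free-tracer polarization. Fit the full competitive equilibrium when you want inhibitor affinities, and confirm hits by pull-down.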